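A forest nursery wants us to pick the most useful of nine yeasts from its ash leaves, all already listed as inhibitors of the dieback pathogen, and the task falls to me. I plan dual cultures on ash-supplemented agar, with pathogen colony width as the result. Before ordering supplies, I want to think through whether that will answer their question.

Similar, moderately reduced widths can hide full recovery or none. The likelier explanation is that certain yeasts destroy hyphae after the colony spreads while others only brake it, though yeast or inhibitor clinging to transferred mycelium might also pass for death.

So I'll replate equal plugs, compare their growth with untreated ones after fourteen days, and retry failures with washed, antagonist-free mycelium. One strain's failure doesn't speak for another, and an inert neighbor also narrows colonies. My order will cover recovery plates, two pathogen strains and a non-antagonistic reference.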